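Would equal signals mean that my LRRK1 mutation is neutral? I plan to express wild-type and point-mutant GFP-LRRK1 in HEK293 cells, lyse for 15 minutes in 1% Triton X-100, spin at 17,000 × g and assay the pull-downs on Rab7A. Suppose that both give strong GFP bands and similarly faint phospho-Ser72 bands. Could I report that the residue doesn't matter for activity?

Best answer: Finding no difference is informative only if the reference sample has enough activity to lose. When a shared preparation step depresses function, unlike enzymes can end up together near background, however much of each you collect.

Your shared step is Triton lysis, which yields normal amounts of wild-type LRRK1 with little activity. It may dismantle an active multimer, but that is speculation. A real defect in the mutant could therefore go unseen, and you couldn't call the residue dispensable.

Extract both in 0.3% CHAPS or 1% digitonin, and omit Triton from the washes. Those detergents recover only around half the cellular Rab7A, a drawback for lysate blots, but they leave LRRK1 closer to recombinant activity, which is what you need. Confirm that wild type is well above a kinase-inactive control, then compare the mutant using (phospho-Rab7A / total Rab7A) / LRRK1 signal.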